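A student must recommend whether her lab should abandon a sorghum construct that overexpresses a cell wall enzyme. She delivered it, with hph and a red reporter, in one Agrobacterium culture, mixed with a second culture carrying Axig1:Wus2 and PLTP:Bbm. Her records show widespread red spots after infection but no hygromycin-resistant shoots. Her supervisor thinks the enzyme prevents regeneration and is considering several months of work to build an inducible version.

Repeat the infection with PLTP driving both Wus2 and Bbm before judging the enzyme.

**1. Why does that step come first?**

With separate cultures, a cell holding only the enzyme construct relies on WUS protein made by its neighbours. Axig1 gives enough for the producing cell but probably too little to share, whereas PLTP is strong. Even a harmless construct could therefore have given no shoots. The red spots establish only that DNA arrived.

**2. How should she arrange the repeat?**

She should split one embryo batch between the enzyme construct and a reporter-only construct, mixing each nine to one with the new morphogene culture under identical selection. Pairing the reporter with the old vector too will test the promoter explanation, which remains unproven. She should score independent, PCR-confirmed, morphogene-free events per embryo.

**3. Which outcome justifies the inducible version?**

It is justified if the reporter yields events with PLTP:Wus2 while the enzyme repeatedly does not. If both yield events, she can keep her construct. If neither does, the enzyme remains untested.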